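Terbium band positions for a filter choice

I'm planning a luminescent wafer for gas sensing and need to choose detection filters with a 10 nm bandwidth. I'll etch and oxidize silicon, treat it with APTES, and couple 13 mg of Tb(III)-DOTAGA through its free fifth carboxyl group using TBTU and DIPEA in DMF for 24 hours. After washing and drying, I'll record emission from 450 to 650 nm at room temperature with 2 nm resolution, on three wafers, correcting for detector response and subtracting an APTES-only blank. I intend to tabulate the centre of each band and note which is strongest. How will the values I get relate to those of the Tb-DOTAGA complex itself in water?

Terbium(III) emission comes from transitions within the 4f shell, from the ⁵D₄ level to the ⁷F levels. The filled 5s and 5p shells shield these electrons, so the band positions are set mainly by the ion and depend only slightly on its surroundings.

The question for your filters is whether attachment to silica could change the coordination enough to move a band by several nanometres or make another band the strongest. That would take a large change, and this chemistry makes a small one. The fifth carboxyl group is on a side arm that does not bind the metal, so converting it to an amide leaves terbium held by the same four ring nitrogens and four carboxylate oxygens. Drying, or contact with the surface, might replace the single bound water molecule. That can change the lifetime, overall brightness and fine structure, and modestly alter the band ratios, but the centres should move by only about 1–2 nm at most. This is comparable to your resolution and well within a 10 nm passband. The green transition normally carries roughly half or more of the emission, so modest changes in the ratios will not displace it from first place.

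You should therefore find four main bands on all three wafers. The ⁵D₄→⁷F₆ band will lie near 490 nm and is usually the second strongest, ⁵D₄→⁷F₅ will lie near 545 nm, and the weaker ⁵D₄→⁷F₄ and ⁵D₄→⁷F₃ bands will lie near 585 and 621 nm. The very faint ⁵D₄→⁷F₂ band, near 650 nm, falls at the edge of your scan and may not be visible.

Your tabulated centres will match those of Tb-DOTAGA in water to within about your 2 nm resolution, with the same band strongest. You can choose filters from the solution values, using one centred at 545 nm for the main detection channel.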